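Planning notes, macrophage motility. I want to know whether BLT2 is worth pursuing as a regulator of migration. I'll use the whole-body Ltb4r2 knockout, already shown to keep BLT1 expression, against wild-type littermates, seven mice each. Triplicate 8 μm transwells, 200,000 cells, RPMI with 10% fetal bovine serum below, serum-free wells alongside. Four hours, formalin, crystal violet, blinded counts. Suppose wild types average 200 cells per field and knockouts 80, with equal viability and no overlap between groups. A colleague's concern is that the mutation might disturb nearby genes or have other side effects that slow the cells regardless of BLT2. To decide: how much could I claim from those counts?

Your counts depend first on whether the assay suits these cells. Stained transwell counts work for adherent cells that squeeze through the pores and stay on the underside, whereas loosely adherent cells can drop off and be missed. Macrophages adhere strongly, and 8 μm pores and four hours are reasonable for them. With the upper face wiped, detachment would have to remove about 60% of migrated knockout cells selectively to explain your result, which is unlikely. Serum is also a sensible stimulus, since clotting platelets release the BLT2 agonist 12-HHT.

Your colleague's concern is possible, because targeted alleles can disturb neighbours or carry linked variants that littermates do not control for. However, the obvious neighbour with a strong role in leukocyte migration is the BLT1 gene, whose expression is retained. Another side effect would have to cut migration by more than half while sparing viability. Nothing here points to one, and losing a chemoattractant receptor is a much simpler explanation.

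You could therefore claim that Ltb4r2-deficient macrophages show about 60% less migration toward serum in this assay, which supports a role for BLT2 and makes it well worth pursuing. The serum-free wells will show whether basal movement is also reduced or the defect is mainly in the serum response. The counts would not yet establish directional sensing, the responsible ligand or a direct effect as opposed to altered macrophage development. Rescue by re-expressing BLT2 would strengthen the attribution in the follow-up, but you don't need it to decide to proceed.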